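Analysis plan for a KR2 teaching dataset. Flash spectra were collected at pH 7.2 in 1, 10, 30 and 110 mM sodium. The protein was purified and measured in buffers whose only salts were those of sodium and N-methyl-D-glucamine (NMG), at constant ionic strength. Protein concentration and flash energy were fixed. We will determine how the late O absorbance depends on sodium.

We will plot O amplitude against sodium and read the trend directly as sodium dependence. That reading can fail when potassium replaces sodium, because KR2 weakly pumps potassium, which adds a small O signal. A potassium-free comparison at equal sodium is then needed. Our only substitute is NMG, which is not transported, so no extra buffer or correction is required. Our conclusion will concern absorbance, which need not track transport. Because laboratories report mixed ion effects, the analyst should check that the trend holds across replicate traces.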